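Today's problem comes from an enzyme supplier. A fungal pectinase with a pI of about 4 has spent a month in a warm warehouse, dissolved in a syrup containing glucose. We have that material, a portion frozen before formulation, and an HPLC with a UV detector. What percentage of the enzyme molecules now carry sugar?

A boronate column will catch the glycated molecules, and you will be tempted to load it in the customary 250 mM ammonium acetate with magnesium chloride. After all, protein and ligand are both negative, so surely salt helps? The trouble is that it can help unglycated protein stick too, and your detector counts that as glycation.

So remove the syrup by size exclusion and load in just 100 mM ammonium acetate, pH 8.6. That can still catch most glycated molecules. Run both portions at several salt concentrations, going down until the frozen one binds as little as possible while replicates still agree. Elute with 400 mM sorbitol in the same buffer, because less can leave protein behind, and confirm that more releases nothing extra.

Now divide the bound area by the sum of bound and flow-through areas, blank-corrected at 280 nm, and report both samples. These settings rest on one enzyme and one column type, so check by intact mass that little glycated protein escapes, and look for unglycated species in the bound peak.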